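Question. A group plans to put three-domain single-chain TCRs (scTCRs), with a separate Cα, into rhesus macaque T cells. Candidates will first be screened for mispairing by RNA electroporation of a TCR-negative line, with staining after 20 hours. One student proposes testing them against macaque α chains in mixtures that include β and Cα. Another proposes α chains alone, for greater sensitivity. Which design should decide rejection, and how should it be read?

Model answer. The second design gains its sensitivity by removing alternative partners. The amount of any complex depends on what else its components can bind, so a feeble interaction may give a strong signal in isolation and little in a mixture.

In a macaque T cell, β chains will take up α, and the supplied Cα will contend for the scTCR. Omitting both should inflate mispairing and eliminate acceptable candidates. With human α chains, adding β can lower staining about fivefold. That figure cannot be assumed for macaque chains, so it should be checked with and without β.

The first design should decide, since rescue by a lone α is nearly universal. The β should be full-length, nonparental and from a different Vβ family, so that it neither rebuilds the original receptor nor confuses staining. The scTCR's own Vβ reports mispairing only in mixtures without Cα.

With Cα present, the group needs an scTCR silenced by a CDR3α point mutation, shown to retain surface expression and lose multimer binding. Binding restored by the intact parental α then identifies Vα replacement, whereas an unsilenced scTCR could bind merely by borrowing a constant domain. Rejection should rest on restoration that persists with β and Cα, confirmed in macaque T cells.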